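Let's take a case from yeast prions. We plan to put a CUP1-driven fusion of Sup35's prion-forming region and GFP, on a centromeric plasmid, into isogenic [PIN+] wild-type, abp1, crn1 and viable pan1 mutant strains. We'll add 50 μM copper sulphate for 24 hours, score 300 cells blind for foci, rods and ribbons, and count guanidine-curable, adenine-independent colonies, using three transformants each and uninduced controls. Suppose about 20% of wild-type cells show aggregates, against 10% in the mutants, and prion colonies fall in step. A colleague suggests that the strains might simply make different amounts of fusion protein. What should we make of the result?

Let's put a size on the colleague's suggestion. Prion induction does depend on how much fusion protein a cell makes, and lower expression would reduce both aggregates and colonies, so their agreement doesn't settle the matter. To halve both, we'd probably need a substantial shortfall, very roughly a third to a half, in each of three mutants.

What would produce that? The strains are isogenic, the centromeric plasmid keeps copy number low and fairly steady, and three transformants cover an odd clone. CUP1 responds directly to copper through Ace1, whereas Abp1, Crn1 and Pan1 work at cortical actin patches. Altered endocytosis could change copper transporter turnover, but 50 μM for 24 hours is a strong, sustained induction that should blunt modest uptake differences. The pan1 strain might grow slowly enough to shift protein accumulation, but abp1 and crn1 mutants generally grow well. A similar large deficit in all three is possible but unlikely.

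We might also wonder whether the mutants just make aggregates harder to see. That wouldn't lower the number of guanidine-curable colonies, which measures heritable prions independently of microscopy.

So we should read the result as showing that these cortical actin proteins promote aggregation of overproduced Sup35 and de novo [PSI+] formation, with each mutation roughly halving the efficiency. It doesn't tell us whether they act in nucleation or in the maturation and transmission of seeds. An anti-GFP blot of fully denatured total lysate at 24 hours would answer the colleague cheaply, and we'd expect comparable levels.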